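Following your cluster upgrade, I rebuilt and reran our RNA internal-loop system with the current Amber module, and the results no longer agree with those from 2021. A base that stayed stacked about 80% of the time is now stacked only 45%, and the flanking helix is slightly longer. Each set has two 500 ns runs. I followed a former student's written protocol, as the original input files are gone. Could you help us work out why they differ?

My best bet is limited sampling, possibly alongside a setup difference. The upgrade itself is less likely.

1. Stacking can persist for hundreds of nanoseconds, so two runs can easily give 80% or 45%. Compare individual runs and count transitions. If there are few, run at least five independent 1 µs replicas, starting from both states.
2. The rebuild may have changed the RNA force field, water or ions, which could also explain the longer helix. Compare your leap.log with any surviving topology, thesis methods or backups, then match those choices.
3. The analysis may differ. If the old trajectories survive, process both sets with one script and stacking cutoff.

If the gap persists, run identical inputs under both Amber versions. Send us the protocol, leap.log and mdin files so we can check them.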